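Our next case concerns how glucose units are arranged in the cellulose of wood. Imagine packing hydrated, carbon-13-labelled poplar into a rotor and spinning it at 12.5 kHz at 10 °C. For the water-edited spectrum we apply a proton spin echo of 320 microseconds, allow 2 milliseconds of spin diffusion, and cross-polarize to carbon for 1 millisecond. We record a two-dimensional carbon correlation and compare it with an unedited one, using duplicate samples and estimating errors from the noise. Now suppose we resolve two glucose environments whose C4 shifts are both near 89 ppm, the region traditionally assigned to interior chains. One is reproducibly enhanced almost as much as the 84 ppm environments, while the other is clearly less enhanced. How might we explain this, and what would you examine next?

Your result turns on what 89 ppm really reports. The interior assignment grew from highly crystalline celluloses, where ordered conformation and burial largely coincide. Poplar fibrils are only about 3 nm wide, with most chains exposed, so that link is weaker. The C4 shift is sensitive to conformation, particularly of the hydroxymethyl group, and a surface residue can retain the interior-like tg form.

Water editing has its own assumption, that magnetization does not equilibrate across the object. Two milliseconds plus cross-polarization allows it to spread roughly a nanometre or two, which matters in so thin a fibril. However, that would flatten differences, so your reproducible contrast shows that spatial information survives.

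You might also worry that the short echo passes mobile polymer signal, or that hemicellulose overlaps the peak. Rigid cellulose protons dephase within tens of microseconds, hydrated matrix would mostly relay magnetization from outside the fibril anyway, and xylan C4 lies near 82 ppm or below. Neither readily explains a selectively enhanced 89 ppm environment.

I would read the strongly enhanced environment as surface glucose with an interior-like conformation, and the weaker one as true core. The 89:84 ratio would then overstate the core fraction. Next, trace both spin systems by refocused INADEQUATE, looking for C6 near 65 ppm. Run a water buildup series from near zero to tens of milliseconds, expecting the surface candidate to track the 84 ppm sites while the core lags. Then use 200–400 ms carbon spin diffusion to identify its neighbours among the core, other surface residues and xylan.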